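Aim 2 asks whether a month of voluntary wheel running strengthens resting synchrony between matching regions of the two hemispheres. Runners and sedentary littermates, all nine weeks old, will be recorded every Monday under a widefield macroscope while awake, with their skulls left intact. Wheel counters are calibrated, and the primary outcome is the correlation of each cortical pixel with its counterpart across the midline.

Windows will consist of glass over NOA61, an optical adhesive that hardens only under ultraviolet light. The surgeon will seat the coverslip, chase out bubbles under the microscope, cover the eyes, and cure last. Superglue and dental acrylic allow no such pause, and their trapped flaws cost us both sides of a pair. We will use neither urea/detergent, whose clearing tends to deteriorate over weeks, nor EDTA, which offers no measurable visibility benefit. Success is inconsistent across groups, so we will verify each window's obscured fraction at surgery and every Monday.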